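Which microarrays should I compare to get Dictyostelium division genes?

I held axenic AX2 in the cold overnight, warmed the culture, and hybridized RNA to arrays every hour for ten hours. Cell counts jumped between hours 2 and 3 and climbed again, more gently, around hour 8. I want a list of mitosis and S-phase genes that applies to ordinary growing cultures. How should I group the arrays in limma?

Best answer: A quick list built around that first jump could be backwards, with G2 growth genes labeled as M/S. Transcripts peak before cells visibly divide, and ribosomal protein genes are already peaking at hour 3. Shifting earlier won't rescue it, because the first wave shows few normal M/S markers, possibly owing to the cold.

Drop hours 0–2 from the contrast. Keep genes that peak at hours 5–7, ahead of the second division, and significantly exceed hour 3. These windows have limited support, so check them against markers from unsynchronized cells.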